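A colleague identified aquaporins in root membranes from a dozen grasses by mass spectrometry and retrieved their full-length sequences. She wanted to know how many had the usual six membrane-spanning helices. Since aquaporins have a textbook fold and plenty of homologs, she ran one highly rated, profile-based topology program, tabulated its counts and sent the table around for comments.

Related sequences tend to share prediction errors. If this program misreads one aquaporin, it may misread most, a risk hidden by ratings earned on nonredundant benchmarks. Neither plentiful homologs nor a textbook fold protects her, so the table is not ready.

She should first run several different algorithms on aquaporins of established topology from each large subfamily, using her own settings, and record the fraction each gets right. For a descriptive table, she can then use curated counts, noting that many are predicted.

For new calls, she should trim any targeting peptides and build a consensus. Each predictor votes with its measured accuracy, between 0 and 1, while experimental topology from close, well-aligned homologs votes with about 20. Each label's share of the vote at each residue constrains a topology hidden Markov model. Disputed calls and counts other than six need inspection.

Experience varies between labs and rests on G protein-coupled receptors, so her program may prove adequate. Her known aquaporins will show whether it is.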